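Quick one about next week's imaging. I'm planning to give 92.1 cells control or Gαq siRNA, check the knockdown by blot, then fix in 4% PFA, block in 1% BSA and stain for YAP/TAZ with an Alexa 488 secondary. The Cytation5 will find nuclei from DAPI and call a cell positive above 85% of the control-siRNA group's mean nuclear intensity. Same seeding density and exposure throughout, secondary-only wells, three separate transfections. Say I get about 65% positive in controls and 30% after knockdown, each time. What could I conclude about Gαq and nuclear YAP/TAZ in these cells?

My first thought is about the cutoff, because 85% of the control mean sits in the thick of the distribution, where a modest shift moves many cells across it. Cells near that line will be classified somewhat arbitrarily. But the same line applies to both groups, so random misclassification would tend to blur a difference, and it wouldn't create a 35-point gap in the same direction three times. If I assume roughly bell-shaped intensities, 65% positive implies a standard deviation near 40% of the mean, and falling to 30% positive takes roughly a 30% drop in mean intensity. An artefact would have to dim the knockdown wells selectively by that much. With matched exposure and staining, and background checked in secondary-only wells, I think that is unlikely.

Next I wonder about crowding, since dense cells move YAP/TAZ out of the nucleus. Seeding is matched, though, and Gαq knockdown should leave these cells sparser, if anything. That would favour nuclear YAP/TAZ and work against the observed change.

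I also ask what nuclear intensity alone can show. It could fall because the proteins leave the nucleus or because there is less of them overall, and Hippo pathway phosphorylation can cause both. Either way there is less in the nucleus, so this only limits a claim about mechanism.

Assuming the blot confirms knockdown and the staining includes the usual permeabilisation, I would conclude that Gαq depletion lowers nuclear YAP/TAZ in 92.1 cells, consistent with their active Gαq sustaining it. I'd report that the fraction above the stated threshold fell from about 65% to 30%, and show the per-cell intensity distributions, since this doesn't mean nuclear protein halved or that negative cells have none. To claim relocation specifically, I'd add nuclear-to-cytoplasmic ratios from the same images.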